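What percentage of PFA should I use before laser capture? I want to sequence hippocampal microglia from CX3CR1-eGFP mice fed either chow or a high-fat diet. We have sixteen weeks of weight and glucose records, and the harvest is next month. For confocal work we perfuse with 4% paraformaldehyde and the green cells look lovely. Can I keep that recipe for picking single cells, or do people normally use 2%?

Use none. Even moderate fixation costs you RNA quantity and quality, and soluble eGFP can stay visible without it. Simply freezing the fresh brain tends to give a weak signal, though, so the essential change is to get sucrose in first.

Run 20 ml of PBS through each mouse, followed by 20 ml of 20% sucrose in PBS. Leave the brain in 30% sucrose in PBS in the fridge overnight, then freeze it in isopentane at −40 °C. Despite that wait, RNA integrity numbers above 8 are attainable.

Section at 8 µm and hold the slides at −80 °C for two days at most. Take them straight through 70%, 95%, 100% and 100% ethanol, a minute apiece, and xylene twice for five minutes. After at least an hour under vacuum, you have three hours to pick cells at controlled humidity. Around 400 cells will make an ultra-low-input poly(A) library, with no crosslinks to reverse.

This has not been widely validated, so try a spare mouse. Look for cells on the completely dry slide and measure RNA integrity in the leftover tissue.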